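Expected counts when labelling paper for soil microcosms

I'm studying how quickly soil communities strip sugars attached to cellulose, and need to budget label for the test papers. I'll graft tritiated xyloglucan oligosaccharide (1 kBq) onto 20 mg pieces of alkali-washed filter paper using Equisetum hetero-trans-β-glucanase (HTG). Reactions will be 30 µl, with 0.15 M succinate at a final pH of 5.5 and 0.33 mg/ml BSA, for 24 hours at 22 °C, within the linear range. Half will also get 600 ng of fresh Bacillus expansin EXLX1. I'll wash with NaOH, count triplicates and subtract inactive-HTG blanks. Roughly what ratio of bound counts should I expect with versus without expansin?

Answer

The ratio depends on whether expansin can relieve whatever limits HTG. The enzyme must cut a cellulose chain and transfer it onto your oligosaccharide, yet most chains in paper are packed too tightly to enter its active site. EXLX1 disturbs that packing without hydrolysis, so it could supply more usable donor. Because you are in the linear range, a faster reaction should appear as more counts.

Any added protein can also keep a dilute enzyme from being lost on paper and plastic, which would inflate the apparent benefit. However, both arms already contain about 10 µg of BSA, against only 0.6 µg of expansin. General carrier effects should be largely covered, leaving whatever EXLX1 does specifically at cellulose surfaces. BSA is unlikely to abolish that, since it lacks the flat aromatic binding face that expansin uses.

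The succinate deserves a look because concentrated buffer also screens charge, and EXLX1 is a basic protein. Salt should matter little to its largely aromatic grip on cellulose, but the buffer also fixes the pH, and I cannot assume that one protein helps the other equally wherever both are active. No argument from their separate properties gives the shape of that dependence. It has to be measured with the two combined, and the evidence is thin. The benefit tends almost to vanish at pH 5.5, HTG's own optimum, although it is clear at 4.5 and moderate between 6 and 6.8. The dip has no established explanation.

Your reactions sit right in that dip, so expect a with-to-without ratio near 1 and budget the same bound counts for both halves. The main risk is mistaking that result for inactive expansin. A small pilot at pH 4.5, 5.5, 6 and 6.8, with a buffer-only partner at each, would show where your preparation gives a reproducible gain. Leave the BSA in throughout, because real stimulation persists in its presence.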